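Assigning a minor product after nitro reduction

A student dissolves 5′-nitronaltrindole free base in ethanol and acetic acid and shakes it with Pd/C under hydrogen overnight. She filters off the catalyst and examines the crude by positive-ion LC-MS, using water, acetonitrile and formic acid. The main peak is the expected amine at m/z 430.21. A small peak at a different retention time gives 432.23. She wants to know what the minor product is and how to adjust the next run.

Most chemists would first subtract the two masses and read the gain of 2.02 Da as over-reduction. That is the right reading here.

A different explanation needs checking when a phenolic morphinan is hydrogenated in HCl buffer. The acid can supply chlorine despite the reducing conditions, giving an amine 33.96 Da heavier, probably substituted on the phenol ring. Evidence for this is limited, but it is easily checked by looking for a separately eluting 464.17/466.17 pair at about 3:1. This student, however, used the free base in ethanol and acetic acid. Her reaction had no chlorine source, so she can proceed in the ordinary way.

1. Confirm that 432.23 belongs to a separate compound. The amine has a small natural isotope peak near 432, but that peak must coelute with 430.21. The different retention time settles this point.
2. Check that the nitro reduction is complete by extracting the ion traces for starting material at 460.19 and hydroxylamine at 446.21.
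3. Record the impurity as an over-reduced amine. Opening of the ether bridge is a reasonable candidate, although mass alone cannot locate the added hydrogen. If the site matters, isolate the compound and compare its proton NMR spectrum with that of the target.
4. Repeat the reaction in the same solvents, sampling at intervals. Stop once the nitro compound and hydroxylamine are gone, since further exposure only gives the product more opportunity to react.
5. Purge with nitrogen, filter through Celite and wash the cake, keeping it wet because the spent catalyst can ignite.
6. Purify the amine and repeat the LC-MS before using it. The over-reduced compound also carries an amino group and could compete in a later coupling.

The adjustment to try is a shorter, monitored hydrogenation. Her choice of acid can stay as it is.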